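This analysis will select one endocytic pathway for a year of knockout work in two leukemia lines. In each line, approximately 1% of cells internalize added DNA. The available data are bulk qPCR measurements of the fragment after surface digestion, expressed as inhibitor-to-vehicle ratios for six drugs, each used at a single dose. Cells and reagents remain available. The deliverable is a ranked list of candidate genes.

Ranking will wait for a leakage check, because DNA entering damaged bystander cells can mask inhibition and eliminate the correct pathway. For every drug in each line, we will estimate the newly leaky fraction d with impermeant dye during DNA exposure, and leaky-to-competent probe brightness k. Leakage inflates the ratio by approximately kd/0.01. Unless this is well below the decrease sought, the condition will be classed as untested and retitrated. Large increases will count as probable damage. Since this model is unvalidated, microscopy will accompany it. Genes will be nominated only where independent inhibitors reproducibly reduce uptake.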